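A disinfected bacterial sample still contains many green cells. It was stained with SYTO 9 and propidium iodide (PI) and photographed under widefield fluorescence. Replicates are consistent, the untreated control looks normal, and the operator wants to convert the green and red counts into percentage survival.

Green signal comes from SYTO 9 on nucleic acids and also at the cell periphery, where PI fails to replace it. Damaged cells apparently lacking nucleic acids thus form PI-negative rings that blur into "live" dots.

Record the green fraction as an upper bound on survival among imaged cells and the red as a lower bound on damage, unless extracellular PI staining is substantial. Because laboratories report differing results, examine your green cells at a resolution separating rim from interior. Reassign hollow ones to the damaged count, and verify survival by culture.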